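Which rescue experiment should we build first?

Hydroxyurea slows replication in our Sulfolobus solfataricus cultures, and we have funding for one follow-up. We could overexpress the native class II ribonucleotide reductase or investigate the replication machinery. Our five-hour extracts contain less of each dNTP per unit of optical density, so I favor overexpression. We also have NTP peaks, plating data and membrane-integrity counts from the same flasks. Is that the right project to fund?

Your choice depends on whether living cells lack precursors, and values per optical density cannot establish that. Dead cells can scatter light after their nucleotides have leaked away. Work through the following before ordering constructs.

1. Separate supply from demand. A pool changes by synthesis minus incorporation minus other losses. Hydroxyurea can slow replication while sparing a class II reductase, so unused dNTPs should tend to accumulate.

2. Look at survival. If killing is substantial, repeat with several doses and exposure times, including the gentlest that slows replication. Record DNA content too, since a pileup in early S phase can shift the averages.

3. For new extracts, filter equal cell numbers, about 3 × 10¹⁰, into ice-cold 10% trichloroacetic acid containing 15 mM MgCl₂. Measure the four dNTPs and four NTPs in each.

4. Add up the NTPs and divide by the intact cell count. If treatment leaves this value unchanged, calculate R = (dNTP/ΣNTP with drug) ÷ (dNTP/ΣNTP without drug) for each precursor. If it changes, use dNTP amounts per intact cell. Doubling the NTPs would halve R with no dNTP loss, and losing NTPs would exaggerate it. Keep the absolute values in your report.

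5. Decide from the whole set. As a rough guide for this organism, expect R near 2 to 3 for dATP, dGTP and dTTP, and as low as 0.5 for dCTP. That pattern argues against general starvation and favors studying the replication machinery. Low dCTP might affect fork speed, but alone it does not establish reductase inhibition. Several marked decreases that survive step 4 would give you a reason to try increasing supply.

Those sizes rest on little evidence, other labs see different patterns, and reduced consumption remains an untested explanation. Verify the direction of each change in fresh cultures before spending the money.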